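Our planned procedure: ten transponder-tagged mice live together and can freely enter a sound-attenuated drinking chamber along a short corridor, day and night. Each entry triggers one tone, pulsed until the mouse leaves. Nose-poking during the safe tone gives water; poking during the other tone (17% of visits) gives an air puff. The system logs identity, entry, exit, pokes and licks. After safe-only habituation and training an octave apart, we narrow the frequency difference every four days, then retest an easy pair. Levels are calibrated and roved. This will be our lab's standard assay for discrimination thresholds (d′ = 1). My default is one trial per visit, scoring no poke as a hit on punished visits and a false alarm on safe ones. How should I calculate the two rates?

Each visit presents one tone and yields one decision, so the visit is the right unit. Later pokes follow water or an air puff and add no independent evidence about hearing. Roving removes loudness as a cue, transponders allow scoring by mouse, and the 17% share affects precision without biasing either rate.

The remaining step is from no poke to a judgement of danger. A mouse with free access may enter to explore or shelter, then leave without poking whichever tone plays. Such visits count as both hits and false alarms, and they do not cancel in d′ because the z transformation is nonlinear.

Let g be the fraction of these visits, and h and f the rates when the mouse is seeking water. The observed rates are H = g + (1 − g)h and F = g + (1 − g)f. For illustration, h = 0.69 and f = 0.31 give d′ = 1. With g = 0.3, they become 0.78 and 0.52, giving about 0.74. The threshold would look worse with no change in hearing.

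Discarding short or lick-free visits cannot fix this, since correct avoidance produces those too. However, late safe-only habituation provides an estimate of g, because there is then nothing to avoid. Visiting habits could change after training, but safe visits with the easy pairs provide a check: their no-poke rate is an approximate ceiling on g at those stages.

Therefore, keep one trial per visit and calculate H and F for each mouse and frequency pair. Estimate that mouse's g from late habituation, substituting the easy-pair safe no-poke rate if lower. Then use h = (H − g)/(1 − g) and f = (F − g)/(1 − g), bounded half a trial from zero and one, and interpolate the threshold where z(h) − z(f) = 1. Because the correction assumes stable g and becomes imprecise when F approaches it, report the uncorrected threshold alongside the corrected one.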